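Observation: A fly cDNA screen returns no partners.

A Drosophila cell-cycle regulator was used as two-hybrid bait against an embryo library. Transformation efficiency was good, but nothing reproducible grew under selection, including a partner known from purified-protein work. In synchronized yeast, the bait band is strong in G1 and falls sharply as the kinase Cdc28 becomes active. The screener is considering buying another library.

Suspect that phosphorylation condemns the bait to the proteasome. Inhibiting Cdc28 would stop division, so first replate the known pair on selective medium with the proteasome inhibitor MG-132 at 75 µM, plus 0.003% SDS for permeability and 0.5% DMSO. Keep your regular reporter strain and allow three days at 30°C. Run a negative prey and plates without MG-132 alongside.

If the missing interaction emerges, rescreen on this medium and validate hits separately. Experience with this formulation is sparse, so use an immunoblot to establish that it actually increases your bait.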